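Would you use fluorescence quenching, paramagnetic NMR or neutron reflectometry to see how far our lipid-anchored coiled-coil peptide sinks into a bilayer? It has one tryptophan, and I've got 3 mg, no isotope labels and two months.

I'd use fluorescence quenching, which needs no labels and should take under 1 mg and about three weeks.

- Prepare 100 nm vesicles with 15 mol% 5-, 10- or 14-doxyl PC, plus a quencher-free batch.
- Start with 2 µM peptide and 0.5 mM lipid, confirming by titration that binding has plateaued. Use di-8-ANEPPS-labelled vesicles if tryptophan emission barely changes.
- Excite at 295 nm, subtract matched vesicle blanks, and estimate depth by parallax or distribution analysis.
- Cross-check with 0 to 0.2 M acrylamide, since the tryptophan may remain in water despite anchoring. If you substitute doxyl stearic acids and only 16-doxyl quenches, don't calculate a depth, because that group can loop up to the surface.

This locates the tryptophan to within a few ångströms if it inserts. Paramagnetic NMR is better for multiple residues, but unlabelled coiled coils give crowded spectra. Neutron reflectometry profiles the whole peptide layer, but is only realistic if you already have beamtime.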